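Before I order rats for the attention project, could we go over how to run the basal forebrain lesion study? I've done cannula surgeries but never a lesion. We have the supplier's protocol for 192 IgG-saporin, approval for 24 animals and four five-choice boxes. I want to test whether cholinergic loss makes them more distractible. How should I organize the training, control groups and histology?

I'd train first, lesion second, and compare 14 toxin rats with 10 shams, allowing for missed lesions. If nobody locally has validated the dose, use four for a histology pilot and split the rest 11 and 9. Give shams identical surgery with control IgG-saporin, or vehicle if cost matters.

Run six daily squads of 30 minutes, balancing groups across boxes and times. Keep rats at 85 to 90% of free-feeding weight and shorten the stimulus gradually to 0.5 or 1 second. Expect two to three months to reach stable accuracy above 80% with omissions below 20%, then randomize within performance-matched blocks.

Target the nucleus basalis/substantia innominata bilaterally. A reasonable pilot is 0.1 to 0.2 µg/µl, 0.5 µl per site at 0.1 µl/min, leaving the needle for five minutes. Check that against your lot's guidance and avoid refreezing aliquots. Prefrontal infusions are better if your question concerns that projection alone. Avoid ventricular delivery, which also damages septal and Purkinje cells.

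Allow two weeks for the lesion to develop, with free food during the first, then measure baseline again. Test with brief noise bursts around stimulus onset on a random third to half of trials. Run about four such sessions separated by baseline days, and keep noise out of training because rats habituate. Your primary test is the lesion by distractor interaction on accuracy, with rat as the unit. Track omissions and reward latency to check motivation, and add a short-stimulus session to distinguish distractibility from general difficulty.

Perfuse and cut 40 µm sections. Count ChAT cells blind in the basalis and medial septum, confirm cortical fiber loss with AChE histochemistry, and check parvalbumin and NeuN for nonspecific damage. Set exclusion criteria beforehand, and include shams in every staining batch so weak staining cannot pass for a lesion.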